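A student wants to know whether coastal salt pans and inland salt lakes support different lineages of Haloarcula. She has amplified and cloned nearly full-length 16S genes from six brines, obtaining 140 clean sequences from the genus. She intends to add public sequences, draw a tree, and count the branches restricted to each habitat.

Haloarcula often carries markedly different 16S copies within one genome. Each clone captures just one, so the distance between clones reflects both ancestry and copy type. Uneven sampling of types can therefore imitate habitat specificity.

To isolate ancestry, hold type constant. Find positions that repeatedly separate copies within complete genomes, classify every clone and public sequence by them, omit ambiguous cases, and realign each type separately.

The remaining differences may resolve branches only weakly. It follows that she should count only habitat clades shared by parsimony, likelihood, and Bayesian trees, although agreement cannot exclude a common bias.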